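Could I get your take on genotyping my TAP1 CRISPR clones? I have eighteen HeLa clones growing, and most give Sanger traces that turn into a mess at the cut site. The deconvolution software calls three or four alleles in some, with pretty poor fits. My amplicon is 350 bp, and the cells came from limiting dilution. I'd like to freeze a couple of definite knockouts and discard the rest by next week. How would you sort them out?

I'd screen all eighteen by flow for loss of surface HLA, then sequence only the best few. Messy traces are expected because HeLa is roughly triploid, so three alleles can be genuine. Four could mean a mixed well, editing after plating or simply a poor fit.

1. Split the clones now and stain with W6/32, with and without 24 to 48 hours of interferon gamma at about 200 U/ml. Include parental cells, an isotype and a viability dye. Look for a single low peak, often around a tenth of parental or less, that stays far below treated parental cells. Some residual staining is normal, but two peaks suggest a mixture.

2. Send the best four to six for amplicon sequencing as soon as you have the untreated results. Your 350 bp product suits paired 250 base Illumina reads analysed with CRISPResso2. If turnaround is too slow, nanopore services often take only a few days, though they may need a longer product.

3. Meanwhile, blot interferon-treated lysates for TAP1 alongside treated parental cells, since induction makes residual protein much easier to see.

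4. Keep clones with uniformly low HLA, no TAP1 band and only frameshifted alleles. Three copies should give roughly equal thirds, or a 2:1 split if two share an indel. A lone allele or a 1:1 split could hide a large deletion, so check those with a 1 to 2 kb PCR.

5. Freeze three vials of each shortlisted clone without waiting for sequencing, and discard the rest. Choose your final two or three with different indels, so you know they're independent.

If you can't get amplicon sequencing in time, clone the PCR product and Sanger sequence 12 to 16 colonies per finalist. If every candidate looks mixed, freeze the best and single-cell sort its HLA-low population, allowing another three weeks. Later, restoring HLA with TAP1 cDNA will confirm that the phenotype comes from your edit.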